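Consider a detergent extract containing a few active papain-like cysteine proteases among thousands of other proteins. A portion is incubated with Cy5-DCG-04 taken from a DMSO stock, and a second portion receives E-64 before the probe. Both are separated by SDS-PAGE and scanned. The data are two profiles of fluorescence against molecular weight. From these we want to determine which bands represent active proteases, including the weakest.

At any gel position, fluorescence is F = S + B, where S is active-site labelling and B is background. Competition ideally leaves only B, so S is the difference between lanes. When proteases are scarce, B can dominate, and that difference gets lost in loading variation. Adding probe cannot raise S once active sites are filled, but it can keep raising B.

We therefore need a more selective probe. The stock is an ethyl ester, which extracts may hydrolyse poorly. Its free acid has a carboxylate like the one that positions E-64 in the active site, and can give less background.

So first hydrolyse the probe, at 100 µM in 10 mM NaOH and 10% DMSO, for one hour in darkness. Longer exposure risks the epoxide and dye. Use it promptly at 1 µM for one hour in extract buffered at pH 5.5 with 2 mM DTT, and count only competed bands.

The mechanism is untested and the gain unquantified. Check that S/B improves by running both forms, each with and without E-64, on one gel.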